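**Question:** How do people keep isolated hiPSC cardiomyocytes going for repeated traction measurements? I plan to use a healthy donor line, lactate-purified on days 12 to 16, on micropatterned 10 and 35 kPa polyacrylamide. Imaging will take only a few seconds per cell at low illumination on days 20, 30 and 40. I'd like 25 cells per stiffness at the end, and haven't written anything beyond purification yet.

**Best answer:** People will warn you about phototoxicity, but three brief, dim exposures ten days apart are unlikely to limit you. Think instead about the conditions that act continuously between sessions. It's natural to optimise those over a few days and assume the winner stays ahead, but slowly accumulating costs don't appear in so short a test.

For you, that decision is the medium. A test ending on day 20 will probably favour going back to glucose, which gives larger, stronger cells then. Those cells can go on to weaken and die sooner than lactate-fed ones, especially at 35 kPa, so you could finish short of cells and blame the gels.

Start by simply continuing the purification medium, without a glucose break. Use glucose-free RPMI 1640 with glutamine, B27 containing insulin and 4 mM sodium DL-lactate. Replate in it around day 17 with 5 µM Y-27632 and 5% KnockOut Serum Replacement, withdraw both after 24 hours, and feed every two days through day 40. Mark about 75 cells on the soft gels, as roughly two thirds will drop out anyway.

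The evidence is narrow and other labs' outcomes vary, so pilot both media on both gels for the whole period. That should show whether lactate wins for your line, and how many extra cells it needs at 35 kPa.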